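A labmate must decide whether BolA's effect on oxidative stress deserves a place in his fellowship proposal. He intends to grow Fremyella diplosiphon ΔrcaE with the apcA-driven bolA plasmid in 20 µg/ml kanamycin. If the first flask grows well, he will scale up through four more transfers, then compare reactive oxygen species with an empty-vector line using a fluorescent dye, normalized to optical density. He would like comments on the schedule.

The weak point is letting the first flask authorize the scale-up. At roughly 20 µg/ml, this strain can look fine initially and then lyse after a few subcultures, just when he needs it. Broken cells would compromise both the fluorescence and the density he divides by, leaving no sound basis for the proposal.

He should use 6 µg/ml from the first inoculation. That concentration maintains growth and BolA overexpression in ΔrcaE. Giving the assay controls the same amount will keep drug exposure comparable. Every transfer should include a quick spin to look for blue or pink pigment released into the medium, and the final cultures need an immunoblot against the empty-vector line.

Such mild selection isn't guaranteed to stop plasmid-free cells. He should try untransformed ΔrcaE at 6 µg/ml and track plasmid retention if it grows.

His proposal also shouldn't cite lysis as proof that BolA is toxic, since reduced kanamycin resistance remains another possibility. With the medium changed to 6 µg/ml and these checks added, he should go ahead.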